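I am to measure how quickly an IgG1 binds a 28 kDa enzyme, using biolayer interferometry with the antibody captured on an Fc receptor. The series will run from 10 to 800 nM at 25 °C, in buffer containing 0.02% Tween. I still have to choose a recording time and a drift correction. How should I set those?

Everything rests on a tether holding once the action starts. Attachments that look secure at rest can yield when challenged, changing what is being measured. A laser weld placed too deep in a fly embryo holds tissue initially, then lets go under pulling, so a short pilot misleads.

My tether is the receptor's grip. If it slips during association, I could stop at a premature plateau and probably overestimate the rate.

Some antibodies leave Fc receptors faster after binding antigen, a loss that no buffer-only reference reproduces. I will therefore start with equally loaded sensors in 800 nM enzyme, unrelated protein and buffer, recording well past the plateau. Five to ten minutes may suffice on this receptor. If only the enzyme trace falls faster than the reference, I will measure with covalently coupled antibody instead. If not, subtracting a loaded buffer reference is reasonable.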